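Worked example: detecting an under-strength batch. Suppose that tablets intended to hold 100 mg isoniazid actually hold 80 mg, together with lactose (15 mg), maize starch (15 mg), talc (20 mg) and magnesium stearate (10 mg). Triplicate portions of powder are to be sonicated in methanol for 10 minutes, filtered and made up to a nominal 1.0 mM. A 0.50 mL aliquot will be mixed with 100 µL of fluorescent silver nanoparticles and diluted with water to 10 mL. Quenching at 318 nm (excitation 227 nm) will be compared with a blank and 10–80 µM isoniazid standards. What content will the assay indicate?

The assay will indicate about 80 mg per tablet, or 80% of the label claim, and so will reveal the under-strength batch.

Isoniazid dissolves readily in methanol, so the nominal 1.0 mM extract is actually 0.80 mM. Diluting 0.50 mL to 10 mL gives 40 µM instead of the expected 50 µM, comfortably within the standards.

Could excipients add enough quenching to hide the shortfall? They would have to mimic 10 µM isoniazid. Talc and starch are essentially insoluble in methanol and stay on the filter, while lactose and magnesium stearate dissolve only poorly. Even complete extraction would put just about 3 µM lactose and 1 µM magnesium stearate in the measured solution. Neither absorbs appreciably at 227 or 318 nm, and neither has anything like the hydrazide group through which isoniazid can interact with silver. Their contribution should be negligible beside 40 µM drug.

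The quenching should therefore match the 40 µM standard, giving (40/50) × 100 mg = 80 mg.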